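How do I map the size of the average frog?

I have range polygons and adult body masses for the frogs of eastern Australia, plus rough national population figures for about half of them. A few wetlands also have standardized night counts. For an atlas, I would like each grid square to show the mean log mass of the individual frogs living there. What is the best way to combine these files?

Count every species once. In each square, add the log masses of the species present and divide by their number, including those without population figures.

Weighting by population divided by range area sounds closer to your goal, but it can let locally scarce frogs dominate a square. Ignoring abundance biases the mean only if local abundance covaries with size. Where that link is weak, crude weights add much error and remove little bias.

Support comes mainly from winter birds, so compare both versions with your count-weighted wetland means, and switch only if weighting predicts them better.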